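To estimate how much fluid Hydra cells swallow, you might count the actin cups that do the swallowing. Gadolinium multiplies those cups, yet dye-filled vesicles do not detectably increase. Possibly the cups stall, or possibly the dye goes unseen.

A virologist meets something similar. An entry inhibitor can leave cytomegalovirus binding normal on ice, yet reduce the particles retained in the warm, possibly because cold binding reports only loose tethering. Both observers are watching a stage short of the one they care about.

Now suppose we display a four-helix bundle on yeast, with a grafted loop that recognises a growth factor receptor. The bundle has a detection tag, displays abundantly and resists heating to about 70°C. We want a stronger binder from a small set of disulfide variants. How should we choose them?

Notice that our good news all concerns an intermediate achievement. Whenever more must follow, that kind of news overstates success. Display and heat resistance are our cups and our tethered particles, and holding the loop in its binding shape is the unobserved step. Trust them, and we may declare the scaffold finished and modify only the loop.

In soluble grafted bundles, a disulfide confined to the scaffold, far from the motif, can raise affinity more than tenfold and outdo closer ones. It probably corrects splayed helices. The evidence is slim, so on yeast this is a suspicion to test. Make one variant joining the far ends of the helices that carry the loop, another at the junctions, and another linking the loop to a remaining helix. Titrate receptor against each and the parent, normalise for display, and confirm the winner's affinity as a purified monomer.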